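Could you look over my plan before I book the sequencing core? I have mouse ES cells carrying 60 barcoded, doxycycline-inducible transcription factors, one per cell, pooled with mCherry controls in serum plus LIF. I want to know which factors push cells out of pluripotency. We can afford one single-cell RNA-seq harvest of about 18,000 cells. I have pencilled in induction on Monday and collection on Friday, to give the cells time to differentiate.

Collect on Tuesday, about 24 hours after adding doxycycline. Potent factors reshape the transcriptome within 12–24 hours even in LIF. Their cells then divide more slowly and die more often, while undifferentiated neighbors keep multiplying. A factor that costs one doubling daily retains about half its representation on Tuesday but only a sixteenth on Friday. Your best candidates could have too few cells to test.

The evidence for this timing is narrow, so check it before booking. Induce a few known strong and weak factors in separate wells, measure markers, cell counts and death at 12, 24, 48 and 72 hours, and take the earliest clear response.

For analysis, remove the 60 factors' own genes and compute about 50 principal components. Score each cell as (d − mean)/SD, where d is its distance from the mCherry centroid and the mean and SD describe the controls' distances. Compare each factor with controls by Mann–Whitney test at adjusted P < 0.01. Repeat with pluripotency and lineage genes, check which way expression moves, and report cell counts beside every score.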